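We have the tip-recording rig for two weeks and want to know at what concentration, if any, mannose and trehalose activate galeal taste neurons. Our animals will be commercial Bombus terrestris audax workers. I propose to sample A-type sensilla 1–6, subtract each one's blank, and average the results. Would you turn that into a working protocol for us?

Spend your two weeks on sensilla 1–3. Sensilla 4–6 fire more to water, and in practice you cannot sort those spikes from the main sugar neuron's. Mannose makes your subtraction particularly misleading: above about 10 mM it shuts down the water firing, so you would subtract spikes that are no longer there. A position term makes the same assumption of constant background.

In every bee, give sensilla 1–3 demineralised water and both sugars at 10, 100 and 1,000 mM, ending at 500 mM if solubility demands it. Make 2 s contacts at least 3 min apart. Filter at 300–2500 Hz and count spikes between 0.1 and 1.1 s after the contact artefact.

Analyse the unsubtracted counts in a mixed model with bee as a random effect. Test every concentration against water, because even these positions are not necessarily silent. Report each sugar's lowest concentration that exceeds water at post hoc p<0.05, or report no activation detected over the tested range if none does.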